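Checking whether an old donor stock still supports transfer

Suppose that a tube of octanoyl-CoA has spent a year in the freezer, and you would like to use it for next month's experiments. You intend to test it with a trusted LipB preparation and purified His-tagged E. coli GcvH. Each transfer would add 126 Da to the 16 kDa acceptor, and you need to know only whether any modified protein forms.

Run three adjacent lanes on 12% SDS-PAGE: apo-GcvH, the complete reaction, and the same mixture with the enzyme left out. Do not dismiss this gel because the added mass is under 1%. The octanoylated protein separates visibly from the apo form and travels ahead of it. Searching above the starting band would make you miss the product, and the faster band is not a cleavage fragment. Read a lower GcvH band that depends on LipB as product, and conclude that the stock still supports transfer.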